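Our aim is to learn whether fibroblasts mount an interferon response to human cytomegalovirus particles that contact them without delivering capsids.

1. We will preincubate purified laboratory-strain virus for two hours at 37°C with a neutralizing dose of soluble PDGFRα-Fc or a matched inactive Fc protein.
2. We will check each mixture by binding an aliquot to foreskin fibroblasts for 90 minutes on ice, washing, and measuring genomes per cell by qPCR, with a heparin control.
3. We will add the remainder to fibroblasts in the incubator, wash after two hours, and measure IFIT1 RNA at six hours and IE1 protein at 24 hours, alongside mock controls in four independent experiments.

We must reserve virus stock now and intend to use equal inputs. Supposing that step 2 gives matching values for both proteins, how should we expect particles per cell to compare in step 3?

The genomes counted in step 2 belong to particles that stay on cold cells through a wash. On ice, that mostly reflects attachment to heparan sulfate through gB and gM/gN. Soluble PDGFRα-Fc covers gO in the trimer, so I would expect it to leave much of this attachment intact. Matching values, with a low heparin control, would argue against a gross attachment defect or virus simply sticking to plastic. The matched Fc protein also accounts for effects of the Fc portion itself.

What I cannot carry over to step 3 is how long the particles stay. At 37°C, control virions engage cellular PDGFRα and enter, after which washing cannot remove them. Blocked virions lack that route and remain dependent on reversible attachment, so they can detach, be shed with proteoglycans, or come off in the wash. Some may be taken into endosomes and retained or degraded. Over two hours, the control cells can keep accumulating virus irreversibly, an advantage that the cold assay suppresses in both arms.

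I would therefore expect fewer particles per cell with PDGFRα-Fc after the warm incubation, even with identical values on ice. I am moderately confident of the direction, but I cannot predict the size, and efficient endocytosis of blocked particles could make the gap small.

Neither later measurement would reveal this. IE1 should fall whether particles remain on the cell without entering or leave altogether. Low IFIT1 could then mean that contact is insufficient, or merely that the cells had less contact. A strong IFIT1 response without IE1 would be more informative, although a negative result is one you need to be able to interpret too. Even a genome count taken warm will include delivered genomes in the control arm, so it measures the retained dose and does not demonstrate entry.

I would not reserve stock on the assumption that equal inputs give equal exposure. Reserve enough for the blocked arm at one, three and ten times the control input in all four experiments, keeping PDGFRα-Fc in neutralizing excess. Measure genomes per cell in parallel wells immediately after the two-hour wash, and compare IFIT1 where those values match and IE1 remains suppressed.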